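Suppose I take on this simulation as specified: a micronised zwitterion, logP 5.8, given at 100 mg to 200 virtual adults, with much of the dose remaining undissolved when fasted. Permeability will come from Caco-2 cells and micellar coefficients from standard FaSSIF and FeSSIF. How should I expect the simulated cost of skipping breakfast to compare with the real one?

Every virtual subject will inherit constants measured in an abbreviated version of gut fluid. Such constants carry the recipe's bias with them, and adding subjects can't average out an error that they all share.

What my recipes leave out is fatty acid. Surprisingly, oleic acid can roughly halve fasted solubility for a greasy zwitterion, while its fed effect changes direction with pH. That hasn't been established across compounds, but I suspect my fasting subjects will absorb too much, so skipping breakfast will look more harmless than it is.

I'll measure both media plain and supplemented, adding 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol to FaSSIF, and 6.5 and 0.72 mg/mL to FeSSIF. Fasted samples go at pH 6.5, and fed at 5, 6.5 and 7. After fitting each pair on its own, I'll run the population twice and report both, provisionally preferring the supplemented result.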